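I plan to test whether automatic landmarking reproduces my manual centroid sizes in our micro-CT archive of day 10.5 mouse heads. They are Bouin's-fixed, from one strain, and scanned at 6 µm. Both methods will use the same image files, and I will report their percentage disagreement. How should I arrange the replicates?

Sizes taken from preserved soft tissue give me pause, because processing can remodel a specimen. In Alzheimer's model mice, for instance, paraformaldehyde followed by formic acid can make plaques look diffuse, possibly because they are too weakly fixed. Bouin's can shrink heads like yours by 26–27%, against 2–8% for formaldehyde–glutaraldehyde. Someone seeking living size would divide by roughly 0.735 and check that against fresh embryos, since labs' results differ.

To mislead, though, the fixed head must stand in for a living one. You are comparing two readings of one file. Whatever shrinkage occurred is identical in both, and any correction factor cancels from the percentage.

Use the uncorrected sizes. Choose heads across the archive's litters, landmark each twice on separate days while blind to the automatic result, and count each head as one replicate. Report the mean paired difference and its spread beside your own repeatability.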